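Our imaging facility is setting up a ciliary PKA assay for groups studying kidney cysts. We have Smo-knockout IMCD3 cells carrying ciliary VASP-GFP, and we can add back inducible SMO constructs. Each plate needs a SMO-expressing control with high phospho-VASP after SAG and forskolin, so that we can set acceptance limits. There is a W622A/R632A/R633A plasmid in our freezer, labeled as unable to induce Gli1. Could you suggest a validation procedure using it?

The customary choice for a high control is any transcriptionally dead mutant, but such a mutant can still suppress this reporter. Your triple mutant, WRR, is expected to give a low signal, much like wild type. Using it to set the upper limit could erase nearly your whole assay window and make good plates fail.

1. Obtain A635S as your impaired-suppression control, which is the most important change. It is designed to let PKA phosphorylate the pseudosubstrate and, supposedly, let go. Some suppression may remain, so retain knockout wells too. Validate knockout, wild-type, A635S and WRR cells together, with Gli1 mRNA from sister wells. Confirm comparable ciliary SMO among the constructs, as overexpression may disguise partial impairment.

2. Try SAG at 100 nM for 24 hours, then forskolin at 100 nM for 15 minutes. Settle on a forskolin dose that gives a midrange response, and require that H89, a PKA inhibitor, blocks it.

3. Have your software make sum projections, detect cilia by GFP and grow each mask by about ten pixels. For both channels, subtract the added ring's mean intensity from the cilium's. Report corrected phospho-VASP over corrected GFP, and base comparisons on biological replicate means.

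4. Where a mutant keeps suppressing, apply pertussis toxin (100 ng/mL, 16 hours) to examine dependence on Gαi/o. Include agonist-treated SSTR3 cells to verify that ciliary Gαi signaling was blocked.

5. Give users both results whenever Gli1 and staining diverge. Explain that a low ratio is no proof of pathway activation or normal PKA binding, and that it covers only cilia. Lower SAG doses might distinguish WRR from wild type, but this has not been tested.

Support for this pattern is limited to tagged, induced SMO in fibroblasts, and laboratories do not all agree. Establish the ranking of your four kidney lines before fixing any acceptance limits.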